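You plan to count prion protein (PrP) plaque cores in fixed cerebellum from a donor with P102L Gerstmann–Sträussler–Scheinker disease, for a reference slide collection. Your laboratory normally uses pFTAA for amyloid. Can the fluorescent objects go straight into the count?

Possible fault: In fixed F198S cerebellum, pFTAA lights rims and misses the cores. That finding does not settle how it behaves with P102L.

Check: Stain consecutive sections with pFTAA, thioflavin S and a mid-region PrP antibody. Add dye-positive tissue and an unstained slide. In centrally cut plaques, judge confirmed cores apart from their rims.

Action: Repeat if the positive control fails or no cores are confirmed. Keep pFTAA if cores exceed background. If they remain dark despite a working control, count with thioflavin S.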